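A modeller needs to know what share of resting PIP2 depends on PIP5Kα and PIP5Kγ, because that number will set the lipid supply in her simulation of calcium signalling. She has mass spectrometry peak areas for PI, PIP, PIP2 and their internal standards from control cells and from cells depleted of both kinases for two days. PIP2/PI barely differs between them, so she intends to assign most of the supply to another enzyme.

The parameter depends on what that ratio measures. A peak area is proportional to cell number × lipid per cell × recovery. Dividing by an internal standard removes recovery. Dividing by similarly corrected PI removes cell number, leaving:

Fold change in PIP2 per cell = fold change in PIP2/PI × fold change in PI per cell.

Her interpretation sets the last term to one. Yet combined knockdown can lower PI in viable cells, although how often is unknown. If that term were 0.75, a flat ratio would conceal losing a quarter of the PIP2, and unchanged PIP would appear a third higher.

She should therefore compare PI/standard between identically seeded cultures, checking cell counts. Unless the confidence interval excludes a shift that matters to her model, she needs standard-corrected PIP2 divided by counts or protein.

Those denominators add noise. Resolving a fractional change d with 80% power takes about 16 × (CV/d)² replicates per group, where CV is the controls' coefficient of variation. With too few, the parameter is undetermined. She should then measure a 30-minute PIP5K inhibitor dose series, rechecking PI, before crediting another enzyme.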